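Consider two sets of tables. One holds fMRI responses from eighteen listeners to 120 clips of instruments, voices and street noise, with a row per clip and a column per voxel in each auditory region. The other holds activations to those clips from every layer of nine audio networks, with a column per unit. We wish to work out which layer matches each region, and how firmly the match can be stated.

Each layer's activations arise from features the region shares, S, and features it lacks, U. Regression can shrink the weights on U, so it mainly rewards S. Representational similarity analysis compares unweighted stimulus dissimilarities, so U lowers its score. A layer rich in both can thus win one contest and lose the other. Resampling listeners leaves U untouched, so both winners can look certain.

It follows that you must assign layers both ways. Correlate relative depths between metrics, then between listener halves within each. If the first correlation is much lower, the assignments depend on the metric. Claim only what both preserve, possibly just regional order.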